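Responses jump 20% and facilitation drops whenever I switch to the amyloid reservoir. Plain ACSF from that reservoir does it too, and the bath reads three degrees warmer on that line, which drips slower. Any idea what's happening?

It's almost certainly the temperature. Solution from the slower line spends longer in the inline heater, assuming you use one, and arrives warmer. Three degrees can plausibly increase responses by 20% and reduce facilitation by changing release and calcium clearance. Since plain ACSF does it too, you can't attribute the effect to amyloid yet.

The quickest check is to stay on your normal line and warm the bath by three degrees. If that reproduces both changes, you have your explanation. To fix it:

- Measure each line's output for a minute and match them, typically at around 2 mL/min for slices. Look for a kink, trapped bubble, partial blockage or difference in reservoir height or tubing bore.
- Feed both reservoirs through one manifold ahead of the heater. If gravity flow keeps drifting, use a single pump downstream of the switch.
- Log temperature right beside the preparation, aiming for less than 0.5 °C of change on switching. The heater's own reading can miss the difference.

If the jump survives matching flow and temperature, two other causes are worth checking:

- Unequal bubbling or CO₂ loss through tubing can shift pH and oxygenation. Compare pH at the chamber, and use the same gassing and tubing on both lines.
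- Amyloid sticks to plastic and could be leaching into your plain ACSF. Replace the reservoir and tubing and see whether the effect disappears.

Before using more peptide, run an ACSF-to-ACSF switch and confirm that amplitude and facilitation stay flat for 20 minutes, then interleave vehicle switches with the real experiments. If the lines won't match, recirculate from one reservoir and add the amyloid directly after baseline.

I'd repeat the amyloid recordings already made on that line. Subtracting 20% won't reliably rescue them, because the warming could have mimicked, masked or altered a real effect.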